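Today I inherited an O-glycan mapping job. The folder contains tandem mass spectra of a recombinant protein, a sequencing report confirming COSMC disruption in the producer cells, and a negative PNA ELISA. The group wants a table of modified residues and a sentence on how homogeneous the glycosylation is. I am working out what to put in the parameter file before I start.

A rushed table would show perfect homogeneity simply because I had offered the software nothing except Tn. With only the chaperone gone, a little core 1 may persist, unseen by PNA but within reach of MS. I will therefore make Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) variable on every serine and threonine, in any combination. Results elsewhere conflict, so I must check these spectra for 162.0528 Da increments and m/z 366.140. If the group needs core 1 eliminated, I will recommend knocking out the synthase, C1GALT1, and testing the resulting protein.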